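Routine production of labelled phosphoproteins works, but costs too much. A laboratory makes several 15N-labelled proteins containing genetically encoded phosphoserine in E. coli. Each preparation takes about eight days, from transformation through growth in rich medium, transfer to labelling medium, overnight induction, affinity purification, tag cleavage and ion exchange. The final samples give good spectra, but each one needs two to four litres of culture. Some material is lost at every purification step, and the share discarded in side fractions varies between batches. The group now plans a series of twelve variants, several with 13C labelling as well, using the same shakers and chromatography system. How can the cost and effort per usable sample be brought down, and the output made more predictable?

Start by finding where the phosphoprotein goes, since recovering more and needing less are usually the cheapest gains.

1. Audit two preparations, running every fraction on ordinary and Phos-tag gels. Variable side fractions may reflect variable dephosphorylation or misincorporation, which wider pooling cannot fix. Mass spectrometry distinguishes them, since dephosphorylation leaves serine.
2. If phosphorylation varies, standardise fresh transformants, transfer density and harvest time, compare shorter inductions, and lyse cold with phosphatase inhibitors. If good protein is being lost, check resin capacity and cleavage, and rerun pooled shoulders.
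3. Screen all twelve variants at 25 to 50 mL in unlabelled production medium. Size each culture from its phosphoprotein yield, and troubleshoot poor performers before buying isotopes.
4. In hosts with release factor 1, compare two- and fourfold concentration of cells at transfer, using well-aerated baffled flasks with adequate buffer and glucose. In hosts without it, such as B95 ΔserB, dense transfer and cool expression can favour misreading of TAG, so test low-density growth directly in complete labelled medium at 25 to 37°C instead. Judge by purified milligrams of phosphoprotein per isotope cost. Keep a labelled serine source, such as algal hydrolysate, for ΔserB hosts.
5. Shrink the samples. A Shigemi tube takes about 300 µL, and 50 to 100 µM usually suffices for a cryoprobe HSQC. Reserve 13C for variants whose assignments cannot be transferred.
6. Stagger batches of three or four, freeze the pellets, and combine cleavage with overnight dialysis. Keep ion exchange, with fixed pooling criteria and an intact mass check.

Trial the changes on one familiar protein first. If a site has a selective kinase, phosphorylating conventionally labelled protein may be cheaper still.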